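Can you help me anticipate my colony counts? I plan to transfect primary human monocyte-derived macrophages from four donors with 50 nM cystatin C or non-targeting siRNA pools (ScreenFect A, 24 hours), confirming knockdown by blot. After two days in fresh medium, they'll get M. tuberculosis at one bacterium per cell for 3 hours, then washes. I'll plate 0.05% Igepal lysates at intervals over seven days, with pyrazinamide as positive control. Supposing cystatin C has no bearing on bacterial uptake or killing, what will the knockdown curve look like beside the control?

I start from the fact that lipid siRNA transfection was largely worked out on robust, dividing cell lines. It relies on cells taking up the complexes, tolerating them, reacting little to foreign RNA and staying silenced long enough. Primary macrophages are harder to transfect and more alert to RNA, and they do not replace lost cells. On the other hand, they do not dilute siRNA by division, which suits a long infection, and your blot will check delivery.

Could the treatment kill enough macrophages to mimic better bacterial killing? Detached cells would take their bacteria with them when medium is removed, so colonies would fall. But to separate the curves by even twofold, the cystatin C wells would need to lose roughly half their cells relative to the control. Both arms receive the same reagent and RNA dose, followed by two days of recovery, so general toxicity should be shared. Sequence-specific toxicity is possible, but pooling dilutes each sequence's effects, and I see no particular reason to expect cystatin C depletion to kill these cells. A glance at the monolayers before lysis would reveal a loss that large.

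RNA sensing could also activate the macrophages and change bacterial growth. Again, the non-targeting pool matches most of that stimulus, so it might shift both curves relative to untransfected cells but is unlikely to separate them.

I expect the knockdown curve to lie essentially on top of the non-targeting curve. Counts should match after the three-hour uptake, at some fraction of the inoculum, then hold or dip briefly before rising together, very roughly threefold to thirtyfold by day seven. Donors will differ in absolute counts, but within each donor the knockdown-to-control ratio should hover around one. Pyrazinamide at an effective dose should give lower counts at the later time points.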